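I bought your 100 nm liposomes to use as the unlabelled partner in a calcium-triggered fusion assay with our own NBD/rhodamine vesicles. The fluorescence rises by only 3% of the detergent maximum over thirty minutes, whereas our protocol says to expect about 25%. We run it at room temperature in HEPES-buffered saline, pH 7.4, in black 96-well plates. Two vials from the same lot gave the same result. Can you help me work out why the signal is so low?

The first thing to check is the lipid composition on your vial, because the likeliest cause is liposomes that don't respond to calcium. Fusion normally needs substantial anionic lipid in both populations, such as pure PS or 1:1 PS/PE. Mostly PC or PEGylated liposomes will barely fuse, so you would need a different formulation. Two matching results make a single bad vial unlikely, but don't rule out the lot.

If the composition is right, too little free calcium is next. Pure PS vesicles of this size need roughly 2 to 3 mM, and mixtures often need more. Try 2, 5 and 10 mM above any EDTA or EGTA present.

You may also have too few unlabelled vesicles to dilute the probes. Start at one part labelled to nine parts unlabelled by moles of lipid, at 50 to 100 µM total, with about 0.5 to 1 mol% of each probe in your vesicles.

Finally, fusion can be largely over within a minute, so a late first reading can hide the rise. Take your baseline before adding calcium and read immediately, using an injector if available, at about 465 nm excitation and 535 nm emission.

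One plate should separate these causes. Run the calcium series at your current ratio and at 1:9, with no-calcium and labelled-only controls. Alongside, test unlabelled vesicles made from your own lipid mix. If those work and ours don't, the problem is our formulation or lot. If neither works, make fresh calcium stock and labelled vesicles, and check that the lipids are fluid at room temperature. It's also worth making a mock-fused sample with one tenth of the probe density, which shows what complete mixing looks like without detergent affecting NBD fluorescence.

If ours alone fail despite a matching composition, send us the lot number, traces and storage history, including any freezing, so we can investigate and discuss replacement. Your own unlabelled vesicles, extruded at 100 nm, can serve in the meantime.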